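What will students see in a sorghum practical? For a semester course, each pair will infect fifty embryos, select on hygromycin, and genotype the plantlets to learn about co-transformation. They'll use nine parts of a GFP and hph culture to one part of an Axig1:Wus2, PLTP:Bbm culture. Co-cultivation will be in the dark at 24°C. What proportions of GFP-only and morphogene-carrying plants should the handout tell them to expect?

Best answer: One of your two classes is thought to depend largely on a signal passing between cells. Outcomes like that are sensitive to how much the sender makes, because the receiver gets just a fraction.

GFP-only plants arise from cells that make no WUS from a transgene of their own, and your senders use the weak Axig1 promoter. It does well with everything on a single T-DNA, but your mixture may give no GFP-bearing plants at all, probably because too little WUS spreads. Students would see glowing embryos, have perhaps nothing to genotype, and assume that their technique was at fault.

For this exercise, Wus2 needs a promoter strong enough to serve the surrounding cells. Swap in a culture with PLTP driving both Wus2 and Bbm, and keep the 9:1 ratio. The handout can then say that up to about a fifth of plantlets will be escapes, and that 30–50% of GFP-positive plants will also carry morphogenes. Each pair might get five or six independent, morphogene-free events, fewer in novice hands, so have the class pool its counts from the PLTP vector.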